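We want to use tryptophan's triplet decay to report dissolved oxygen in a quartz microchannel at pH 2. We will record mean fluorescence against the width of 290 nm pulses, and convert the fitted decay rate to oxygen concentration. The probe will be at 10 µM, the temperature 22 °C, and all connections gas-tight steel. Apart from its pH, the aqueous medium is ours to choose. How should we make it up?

Most people would worry about air leaking in, but your gas-tight plumbing covers that.

The medium matters because your sensor is a clock, and it can be read only if nothing else changes the signal at a similar speed. A probe with two interconverting forms can break that condition. Light alters their proportions, and the surrounding solution determines how quickly they settle.

With HCl alone, tryptophan's fluorescence increases over about 0.5–10 µs, probably as excitation converts dim cations to brighter zwitterions. This offsets the triplet decay. It would hurt most in oxygen-rich samples, where the triplet amplitude is already small, so you could lose the signal or convert a distorted rate into a false oxygen reading.

Make the medium 40 mM in HEPES: dissolve 0.477 g, titrate to pH 2 with HCl, and bring to 50 mL. It seems an odd choice for acid, but it renders the increase negligible, evidently by making proton exchange much faster than triplet decay. Before calibrating, test 0–40 mM in air-saturated solution at your strongest illumination, looking for the rise to go and the curves to converge. Then use that buffered medium for every standard and sample.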